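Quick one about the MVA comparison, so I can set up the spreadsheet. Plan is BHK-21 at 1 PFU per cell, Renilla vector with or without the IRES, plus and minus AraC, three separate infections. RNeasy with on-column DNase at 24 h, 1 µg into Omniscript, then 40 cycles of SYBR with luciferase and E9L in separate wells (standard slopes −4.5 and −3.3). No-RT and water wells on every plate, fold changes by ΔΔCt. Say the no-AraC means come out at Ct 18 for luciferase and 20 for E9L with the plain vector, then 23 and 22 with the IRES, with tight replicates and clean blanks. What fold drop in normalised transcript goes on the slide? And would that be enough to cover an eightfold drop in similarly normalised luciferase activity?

If I run ordinary ΔΔCt, luciferase moves five cycles and E9L moves two, leaving three cycles, or an eightfold drop. That matches the activity neatly, but it assumes that both products double every cycle, so I need to check it against the slopes.

Amplification per cycle is 10^(−1/slope), which gives about 2.01 for E9L and only 1.67 for luciferase. Could that cancel because both vectors are measured with the same primers? A constant difference in threshold or fluorescence yield would cancel, but efficiency is raised to the power of the Ct shift, and luciferase shifts by five cycles. Its actual drop is 10^(5/4.5), or about 12.9-fold, rather than 32-fold. E9L drops by 10^(2/3.3), or about 4.0-fold. The normalised drop is therefore about 3.2-fold. To recover eightfold, the luciferase slope in the samples would have to be near −3.3, far from what was measured. Tight replicates and clean blanks cannot reveal this bias.

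I also notice that E9L is fourfold lower with the IRES virus despite equal RNA input. That could reflect less infection or poorer reverse transcription, which is what the reference is there to correct. It would mislead if the activity were divided by something that did not track the same difference, but I take the matching normalisation as stated.

I would put about a 3.2-fold drop on the slide, labelled as efficiency-corrected, leaving roughly 31% of the plain vector's transcript. In the spreadsheet, I would calculate each gene's fold drop as 10^(ΔCt/|slope|), with ΔCt as IRES minus plain, and divide luciferase by E9L. That does not cover an eightfold activity loss. About 2.5-fold remains, consistent with less translation per transcript, though not proof of it. Since −4.5 is a poor slope, I would confirm it on diluted sample cDNA or redesign the primers before leaning on that exact remainder.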